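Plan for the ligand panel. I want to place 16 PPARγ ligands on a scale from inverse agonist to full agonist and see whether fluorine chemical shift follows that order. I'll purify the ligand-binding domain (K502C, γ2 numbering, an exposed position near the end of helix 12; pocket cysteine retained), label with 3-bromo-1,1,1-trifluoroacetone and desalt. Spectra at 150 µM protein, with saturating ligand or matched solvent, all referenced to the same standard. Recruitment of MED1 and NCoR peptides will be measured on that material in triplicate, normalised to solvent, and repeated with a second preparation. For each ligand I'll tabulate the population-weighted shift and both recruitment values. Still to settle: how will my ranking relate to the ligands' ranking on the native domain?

My first concern is that helix 12 helps form the coregulator surface, so replacing a lysine and adding a tag could alter recruitment. But the position is exposed, and the adduct adds only about 110 Da, leaving a side chain not much larger than lysine. A plausible perturbation of roughly 0.2 to 0.4 kcal/mol would change peptide affinity by up to twofold, whereas the span from inverse to full agonist is probably tenfold or more. That perturbation should also be largely shared across ligands. Scrambling the order would take sizeable ligand-specific effects, which are unlikely from a tag facing solvent.

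Next I wonder about the pocket cysteine, Cys313, since alkylating it really could affect ligands differently. An exposed thiol near a mobile terminus should react faster than one inside the pocket, so modest reagent and prompt desalting should favour Cys502, although a large excess for a long time could label both. A few percent of double labelling would barely move the averages, while tens of percent could. I would start near one to two equivalents and confirm the single adduct and its site by mass spectrometry.

Could ligand run short? At 150 µM protein, saturation needs at least 150 µM ligand however tightly it binds. With a dissociation constant of 1 µM, about 180 µM total gives roughly 97% occupancy, so the planned saturation is realistic for all but weak, poorly soluble compounds.

I expect your ranking to track the native domain's closely, with full agonists favouring MED1 and releasing NCoR, inverse agonists doing the reverse, and partial agonists and antagonists between them. Absolute affinities and fold changes may shift, and near ties may swap. Running the same recruitment panel on wild type would quantify that agreement, but the labelled domain is a reasonable model for testing whether fluorine shift follows efficacy.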